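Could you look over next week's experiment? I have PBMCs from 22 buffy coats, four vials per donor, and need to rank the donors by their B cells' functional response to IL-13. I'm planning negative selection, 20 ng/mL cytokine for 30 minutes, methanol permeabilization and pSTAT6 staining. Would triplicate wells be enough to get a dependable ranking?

Extra wells won't address the main risk. A truncated form of IL-13Rα1, more abundant in some donors, gives a pSTAT6 signal while dampening later responses, so weak responders can look strong.

Keep your 30-minute aliquot as a secondary readout. Split the remaining B cells into IL-13 and untreated wells, incubate both for 24 hours, and stain for viability, CD19 and CD23. Rank by treated minus untreated percent CD23-positive among live B cells. The evidence across donors is still slim, so look for disagreement with pSTAT6 and repeat your extremes from another vial.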